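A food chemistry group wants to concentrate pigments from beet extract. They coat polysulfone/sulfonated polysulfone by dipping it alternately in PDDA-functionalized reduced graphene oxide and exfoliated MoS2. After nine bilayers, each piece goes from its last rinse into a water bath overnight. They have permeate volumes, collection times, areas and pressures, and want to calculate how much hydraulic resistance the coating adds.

These coatings have never been dried, so they may peel in the bath. Electrostatic attraction alone does not always hold them.

Consider what that does to the readings. Permeability is P = volume/(area × time × pressure). Resistances in series add, so the coating contributes 1/P(coated) − 1/P(bare), apart from a viscosity factor. If a fraction f detaches, however, water takes parallel paths:

P(measured) = f × P(bare) + (1 − f) × P(intact).

As f grows, the calculated resistance falls toward zero, and a damaged coating looks excellent. Flow alone cannot separate f from P(intact), so coverage must be secured first.

Give fresh pieces 10 minutes at 60 °C between the last rinse and the bath, which probably improves contact with the support. Expect to lose about a fifth of the permeability. Stop there, since a dehydrated support passes little water. Heat the bare reference identically before subtracting.

Evidence for improved adhesion is only visual, so inspect soaked pieces for floating film and compare steady-state polyethylene glycol rejection before and after storage.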